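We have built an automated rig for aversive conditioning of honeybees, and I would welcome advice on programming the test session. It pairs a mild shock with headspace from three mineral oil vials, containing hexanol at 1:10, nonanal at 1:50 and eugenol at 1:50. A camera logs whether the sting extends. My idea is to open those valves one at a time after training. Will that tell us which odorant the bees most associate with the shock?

Add weaker vials before you run it. Your camera records only whether a reflex occurred, and a concentrated odorant may set it off despite a weak association. Moving hexanol to 1:50 would match the dilutions but could leave every channel at ceiling.

Load each odorant at 1:500, 1:50 and 1:10. The first level, ten times weaker than your minor ingredients, is the likeliest to reveal differences. Treat it as a starting point, since the guideline comes from limited work with sugar rewards and hexane, and oil releases odorants differently. In a trial run, dilute more if all channels perform like the mixture, and choose something between 1:500 and 1:50 if responding vanishes. Also verify that fresh bees can learn and discriminate each odorant at your final setting.

Condition at least 30 bees. Program unshocked probes in rising concentration, randomised within levels, with reinforced mixture trials between them. Later probes will follow more training, so assign separate bees to each level if you need to isolate concentration.

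Among bees still reacting to the mixture, use Cochran's Q and then McNemar tests against the mixture at 0.05/9. Report response rates and dropouts.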